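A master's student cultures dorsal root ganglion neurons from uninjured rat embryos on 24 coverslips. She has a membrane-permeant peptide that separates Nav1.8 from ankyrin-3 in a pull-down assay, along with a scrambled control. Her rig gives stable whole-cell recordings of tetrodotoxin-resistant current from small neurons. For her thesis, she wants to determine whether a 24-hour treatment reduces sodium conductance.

**1. The usual design compares treated and control cells at rest, which can make a working peptide appear useless. Why?**

Displacing Nav1.8 measurably reduces conductance only after sensitization or injury. Ankyrin is thought to prevent removal of the additional channels that cAMP signaling brings to the membrane, and resting cells lack this addition.

**2. What should she do differently?**

After the 24 hours of peptide or scramble, she should incubate most coverslips in 250 µM 8-Br-cAMP for 30 minutes at 37°C, each just before its recording. The remainder stay unstimulated. Sessions should be short and equal, with treatments alternating. Her main comparison is between stimulated groups, adjusted for culture, using conductance calculated as peak current density divided by driving force.

**3. If those groups do not differ, may she call the peptide inactive?**

She may do so only if stimulation increased conductance in scrambled controls and her confidence interval excludes a predefined minimum reduction. Otherwise, she should repeat the experiment. Because supporting data are sparse, that minimum should be calibrated in her own laboratory.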